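Cut a loop out of a DNA polymerase, watch activity collapse, and you might conclude that the loop does the work. But the cut can include a neighbouring hinge residue that holds the DNA. Put that one residue back, and activity returns without the loop.

Likewise, a double mutation aimed at lipid binding keeps the protein TKS5 off internal membranes. Most of that effect comes from also losing association with a partner protein. Each experiment removes more than advertised and overvalues its target.

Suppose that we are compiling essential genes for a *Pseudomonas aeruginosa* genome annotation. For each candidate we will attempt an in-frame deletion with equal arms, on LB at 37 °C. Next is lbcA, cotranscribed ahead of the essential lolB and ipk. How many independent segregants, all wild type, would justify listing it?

Think of LbcA as the loop or the lipid binding, and any sequence supporting downstream expression as the hinge or partner contact. Losing that support could be lethal, giving us a false entry. Here we don't know which small piece to restore, so we try supplying expression instead.

No count would suffice. A hundred wild-type segregants limit that allele's frequency to about 3%, without explaining why. Indeed, on the little evidence available, lbcA defeats in-frame deletion yet tolerates aacC1, only when co-oriented, possibly through the cassette's promoter. Build that replacement with its promoter, no terminator and lolB's translation signals intact. Counterselect with gentamicin and keep the cassette. If colonies lack both the vector and every intact lbcA copy, list the gene as dispensable under these conditions.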